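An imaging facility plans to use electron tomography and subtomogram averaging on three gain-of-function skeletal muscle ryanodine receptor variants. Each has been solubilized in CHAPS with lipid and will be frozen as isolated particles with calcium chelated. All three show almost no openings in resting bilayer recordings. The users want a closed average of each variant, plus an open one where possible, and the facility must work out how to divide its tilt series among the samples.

Count the preparation as a possible stimulus, and rank the variants against wild type in bilayers with 2 mM ATP at 40 nM free calcium before allocating time. A simple two-state model shows why.

Let G be the free energy cost of opening wild type at rest, in units of kT. A mutation lowers it by m and the preparation by d, so the open fraction is 1/[1 + exp(G − m − d)].

In a resting bilayer, d is zero. While G − m remains large, every variant looks shut. On the grid, wild type also stays shut if G − d remains large. Yet once m + d exceeds G, the variant is mostly open. Neither observation of closure rules this out, and tilting the specimen changes nothing about populations fixed at freezing.

Mild stimulation supplies its own push and so exposes m. Because that push differs from d, recordings should predict the order of open fractions without matching their values. Those fractions are not physiological open probabilities.

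Comparisons require a common d, so prepare wild type with identical detergent, buffer and support, and process it identically. Neither added lipid nor nanodiscs with fluorinated detergent guarantee that d vanishes.

Now classify a pilot. With p usable particles per tomogram and a fraction f in the rarest desired state, obtaining N particles takes N/(p × f) tilt series. Allow extra for mutants, which may resolve poorly or never yield a closed class. If a state is missing, try calcium-free calmodulin, whose effect may differ between genotypes.

Assign states from inner helices and gate radius, leaving unresolved pores unassigned, since an intermediate cap can accompany an open gate. Compare closed with closed and open with open, paying particular attention to minority closed classes.

Support for this picture comes from one mutation, with detergent not isolated as the cause, so check the predicted ranking against your pilot.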